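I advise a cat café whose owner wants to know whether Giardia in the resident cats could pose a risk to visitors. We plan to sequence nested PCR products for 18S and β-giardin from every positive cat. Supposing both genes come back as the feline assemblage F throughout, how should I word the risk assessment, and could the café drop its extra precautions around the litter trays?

Sequence glutamate dehydrogenase (GDH) from every positive cat before writing the assessment. Cats with clean F at both your genes can show potentially zoonotic B there. Do the assays prefer different assemblages? My best guess is yes, ahead of lucky amplification from sparse DNA.

Expect GDH to fail in roughly four cats out of five, and treat those failures as uninformative. Even a readable result cannot exclude B. If neither A nor B appears, write "no zoonotic assemblage detected", list the loci that worked, and keep the litter precautions.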